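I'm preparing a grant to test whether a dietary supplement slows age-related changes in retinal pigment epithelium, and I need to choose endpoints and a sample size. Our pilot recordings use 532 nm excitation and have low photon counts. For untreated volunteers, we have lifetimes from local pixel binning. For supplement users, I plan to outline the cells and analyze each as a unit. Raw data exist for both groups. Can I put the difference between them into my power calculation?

Reanalyze the untreated volunteers first. Whole-cell fits of faint retinal signals usually give longer mean lifetimes than local binning, possibly because they capture the thinly populated end of the decay. Your planned comparison could make supplement users look older and hide a benefit.

In both groups, merge the raw histograms from each complete cell, minus a one-pixel margin. Apply a two-exponential maximum-likelihood fit to those with 300 photons or more. Make the amplitude-weighted lifetime, averaged per participant, your primary endpoint. Then calculate enrollment from its between-person standard deviation and the smallest worthwhile effect.

Don't borrow a conversion factor. Reports from different labs conflict, and the shift can depend on both photon supply and fitting algorithm. Put every pilot recording through both analyses and quote the paired difference, then see how it responds to discarding photons at random and switching estimators.

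For any single-cell endpoint, specify phasor coordinates, obtained by averaging cos(2πft) and sin(2πft) over photon arrival times t at laser repetition rate f. Individual amplitudes and component lifetimes will remain too unstable.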